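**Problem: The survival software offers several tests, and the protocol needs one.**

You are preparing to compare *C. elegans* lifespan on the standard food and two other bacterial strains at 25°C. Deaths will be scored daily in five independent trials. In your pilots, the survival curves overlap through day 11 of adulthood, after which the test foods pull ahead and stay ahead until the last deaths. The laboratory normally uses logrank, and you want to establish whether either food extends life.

A survival test's sensitivity depends on the ages at which the groups' mortality differs. At 25°C, many *E. coli* diets act mainly before about day 10, with survival curves converging or crossing afterward. Logrank can then overlook a real change in mean lifespan, and a prespecified generalized Wilcoxon test is the better choice.

Your pilot curves overlap during that early period and separate later. There is no early difference for late deaths to cancel, and Wilcoxon would put most weight on the days when the foods behave alike. Keep the usual logrank test.

1. Record logrank as the primary test before starting, with the pilot timing as your reason. Keep the pilot animals out of the confirmatory analysis.
2. Run all three foods in parallel in every trial. Record each worm's last day, coding deaths as 1 and censored animals as 0. Continue until all have died or been censored, since the late deaths carry your signal.
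3. Make a data set for each test food paired with the control. In R's survival package, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 0)`.
4. Correct the two p-values, for example with `p.adjust(p, method = "holm")`.
5. Report each difference in Kaplan-Meier mean lifespan with its confidence interval, together with the ages at 75% mortality. If a test is nonsignificant, use that interval to judge how large an effect remains plausible.
6. Verify the timing by computing −ln(1 − deaths/number at risk) for each day, averaging across trials, and plotting against age on a log scale. Check that the late separation also recurs in individual trials.

Do not switch tests afterward because another menu option gives a smaller p-value.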